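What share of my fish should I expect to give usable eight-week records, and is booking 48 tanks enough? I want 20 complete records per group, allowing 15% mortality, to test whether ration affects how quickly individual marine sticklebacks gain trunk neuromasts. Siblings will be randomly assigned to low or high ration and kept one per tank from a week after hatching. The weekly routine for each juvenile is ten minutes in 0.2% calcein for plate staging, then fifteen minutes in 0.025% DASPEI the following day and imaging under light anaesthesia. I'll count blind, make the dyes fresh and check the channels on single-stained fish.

With 24 fish per group and 15% mortality, the expected number of survivors is 20.4. Each group has about a 71% chance of reaching 20, so both do so only about half the time. Forty-eight tanks are marginal even if the allowance is right and every survivor gives a complete record.

The allowance itself is the larger uncertainty. These staining recipes are suited to a single examination, in which the fish need only remain healthy until imaged. Here each animal, starting a week after hatching, undergoes about eight rounds of two dye baths, transfers and anaesthesia. DASPEI accumulates in mitochondria, including those of the hair cells being followed, and tolerance of one exposure does not establish tolerance of eight. Cumulative harm is a risk, and it could fall harder on underfed fish, making a treatment injury look like an effect of ration.

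Other concerns are better covered. Calcein persists in bone, but the single-stained fish will reveal overlap between channels. Fresh dyes limit variation in staining, individual housing preserves identity, and randomisation with blind counting protects against allocation and observer bias. None of these measures tests repeated exposure.

Small weekly losses compound quickly. Finishing with 85% requires losing only about 2% per round. A loss of 5% leaves 66%, or roughly 16 fish per group, and 10% leaves 43%, or roughly 10. These are illustrations, since the stated facts cannot supply the true rate. Extra tanks would compensate for modest losses, but not for slowed neuromast development or selective survival.

No usable share should therefore be assumed until a pilot has run. Put about twenty low-ration siblings through the full eight-week routine, alongside twenty stained only at the end, and compare survival, growth and final counts. If the groups are similar and about 85% give complete records, book 56 tanks, or about 72 if the share is nearer two thirds. If repeated staining clearly reduces survival, growth or counts, stain separate fish once at each age and compare group rates instead.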